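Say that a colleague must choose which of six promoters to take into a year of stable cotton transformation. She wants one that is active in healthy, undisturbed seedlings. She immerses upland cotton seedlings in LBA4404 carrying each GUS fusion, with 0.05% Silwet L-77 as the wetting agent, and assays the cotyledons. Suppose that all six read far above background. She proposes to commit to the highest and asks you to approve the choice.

The choice is premature, because her ranking could reflect stress. LBA4404 induces the wound marker GhWRKY40 more than EHA105 or GV3101 does, and Silwet strongly raises both marker and signal. LBA4404's advantage, about fourfold over EHA105 and tenfold over GV3101, is established just for GhGPX1 and need not apply equally to her candidates.

That strain is worth trying when signal is scarce and stress is immaterial, and she meets neither condition. She should repeat the assay with EHA105 and 0.01% Tween 20, which improves signal without extra marker induction, and choose her promoter from those results.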